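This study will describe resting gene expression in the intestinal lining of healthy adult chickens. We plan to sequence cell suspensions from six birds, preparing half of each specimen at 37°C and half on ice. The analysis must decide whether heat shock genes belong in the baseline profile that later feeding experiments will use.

The customary rule accepts transcripts found at both temperatures as native, but it overlooks anything both preparations induce. Zebrafish larvae still make heat shock RNA during ice-cold digestion, and chicken gut might too. We will therefore homogenize some lining from every bird immediately on collection, sequence it alongside the suspensions, and compare normalized abundance within birds. Genes elevated in the suspensions will be followed up by 4-thiouridine labeling of new RNA during digestion, with unlabeled and labeled intact controls. Heat shock genes will enter the baseline only at levels the undigested lining supports.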